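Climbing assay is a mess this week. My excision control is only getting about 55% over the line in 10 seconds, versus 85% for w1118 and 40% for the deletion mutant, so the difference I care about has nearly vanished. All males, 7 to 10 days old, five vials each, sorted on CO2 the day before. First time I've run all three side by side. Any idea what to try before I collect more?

My best bet is genetic background. Your excision control and deletion presumably share chromosomes that w1118 doesn't, so 55% versus 40% may be the real effect size. CO2 the day before is less likely to explain it if all three were treated alike.

1. Background is quickest to test by crossing the control and deletion each to a deficiency for the region and comparing the progeny, which covers unrelated recessives. Also run a second, independent precise excision. If the gene is on the X, the deficiency test needs females.

2. The excision may not be precise. PCR across the insertion site and sequence it, since leftover P sequence or a small deletion could make your control a hypomorph. If so, replace the line.

3. Rearing or handling may differ between stocks. Match larval density, keep CO2 under five minutes and allow 48 hours of recovery.

Start the PCR and crosses now. For the next run, use about ten vials of ten flies per genotype, tested blind and interleaved at the same time of day. Average three trials per vial and treat the vial as your n. Film it, because height climbed can separate genotypes that a single line misses.

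If the site is clean but the control still climbs poorly over the deficiency, sequence the whole gene and at least 2 kb either side of the site against the parental stock, since an excision line can carry a small indel beyond a short amplicon. If the control sequences clean and the gap stays small, backcross both lines to w1118 for five or six generations, tracking them molecularly, or test a rescue.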